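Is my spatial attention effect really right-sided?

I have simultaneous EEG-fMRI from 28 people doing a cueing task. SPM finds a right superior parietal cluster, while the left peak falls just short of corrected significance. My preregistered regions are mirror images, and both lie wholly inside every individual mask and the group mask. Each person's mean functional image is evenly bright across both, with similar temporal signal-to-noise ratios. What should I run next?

Most people would loosen the threshold to see whether a left cluster appears. That cannot answer your question, because significance on one side and its absence on the other do not show that the sides differ.

With simultaneous EEG, there is sometimes an earlier problem. The equipment can dim a patch of cortex below SPM's default cutoff of 80% of global mean intensity. If this happens in even one person, the patch drops out of the group analysis and looks inactive without having been tested. But your regions are fully inside every mask and the mean images are evenly bright. Both sides were analysed, so you need neither intensity correction nor a different mask.

Go ahead with the ordinary comparison. Average the cueing contrast within each preregistered region for each person, subtract left from right, and run a one-sample t-test on the 28 differences. Report the mean difference and its confidence interval. A reliably positive difference supports a stronger right-sided response. Otherwise, say that lateralisation was not established.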